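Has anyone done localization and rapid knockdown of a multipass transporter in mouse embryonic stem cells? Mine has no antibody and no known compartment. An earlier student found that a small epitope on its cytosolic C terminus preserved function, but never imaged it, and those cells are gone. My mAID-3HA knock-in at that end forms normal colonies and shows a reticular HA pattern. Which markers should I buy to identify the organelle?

Staining shows where most of the tagged molecules sit, whereas growth may require only a few in the right place. Your healthy colonies could therefore contain a largely misplaced transporter. A terminus that tolerates an epitope will not necessarily tolerate mAID.

Buy endoplasmic reticulum, Golgi, endosome, lysosome and surface markers, but above all, remake the epitope-only knock-in. Keep your parent, guide and donor design, omitting just the degron. Identify the organelle in those cells, checking across the cell cycle.

Alongside them, image untreated degron cells. Compare the fraction of each cell's background-subtracted HA that falls within each marker, using several clones to gauge noise, and blot both for altered processing. If they conflict, lean toward the small tag and test a second tag position. Do that too if both look reticular.

Keep your current line for knockdown if it is otherwise normal, degrades well and is rescued by degron-free protein, and confirm phenotypes independently. Evidence for this artifact is sparse, so your lines may well agree, but markers alone cannot tell you that.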